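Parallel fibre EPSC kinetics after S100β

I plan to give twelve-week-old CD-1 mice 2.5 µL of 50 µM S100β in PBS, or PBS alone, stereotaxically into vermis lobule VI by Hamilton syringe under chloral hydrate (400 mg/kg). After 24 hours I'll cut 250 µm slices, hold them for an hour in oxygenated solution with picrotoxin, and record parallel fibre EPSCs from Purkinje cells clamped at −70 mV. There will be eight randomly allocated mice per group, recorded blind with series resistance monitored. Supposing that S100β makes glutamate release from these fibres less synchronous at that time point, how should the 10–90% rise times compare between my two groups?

I start from the fact that a parallel fibre EPSC is the sum of many quantal currents. Its rising phase reflects the quantal waveform, the spread of conduction and release times, and filtering by the dendrite and electrode. If release becomes more dispersed while the rest stays the same, the summed current takes longer to rise.

My first concern is the injection itself. A needle track and 2.5 µL of fluid could leave oedema and reactive glia a day later, so the PBS group may not be identical to untouched mice. However, both groups receive the same anaesthetic, needle, volume and recovery time. To cancel or reverse the difference, injury would have to slow the controls substantially more than the treated mice, or damage both so badly that release could not become any less synchronous. Neither seems likely in healthy, recordable cells away from the track. PBS injection is the right comparison for isolating the protein's effect.

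I also wonder whether the large adult Purkinje dendrite would filter the change away. As a rough estimate, independent sources of temporal spread add in quadrature. With a control rise time of about 2 ms, an extra 1 ms of spread on the same scale gives about 2.2 ms, and an extra 2 ms gives about 2.8 ms. Filtering could thus hide very slight desynchronisation, but it shrinks the difference without reversing it. Series resistance is being monitored, and I see no reason for electrode placement to differ systematically between the groups.

Given the supposed effect on release, I expect longer 10–90% rise times in the S100β group than in the PBS group. The size depends on how dispersed release becomes, but a few tenths of a millisecond would be a reasonable rough expectation for millisecond-scale desynchronisation. I would run the comparison as planned, recording in lobule VI at similar distances from the track and the stimulating electrode.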